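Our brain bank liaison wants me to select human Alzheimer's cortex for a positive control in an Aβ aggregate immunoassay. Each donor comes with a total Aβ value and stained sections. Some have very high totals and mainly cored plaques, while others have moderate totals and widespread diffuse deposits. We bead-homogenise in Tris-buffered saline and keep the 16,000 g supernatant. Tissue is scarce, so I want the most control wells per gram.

Sorting by total Aβ is tempting, but much of that peptide may sit in dense cores that I will discard with the pellet. Loose deposits probably break into fragments that stay suspended at 16,000 g. A donor with less Aβ could therefore supply more signal, then lose that lead at 100,000 g. The idea rests on limited mouse evidence, so I must test it in human tissue.

I will request small pieces of both kinds of cortex and homogenise them identically. Part of each supernatant will get a further spin at 100,000 g, and both parts will go into dilution series with our own antibodies. From the two concentrations, 1 − C100/C16 gives the sedimentable share.

To choose a donor, I will multiply the 16,000 g supernatant volume per gram by the dilution factor that reaches our target signal. If the winner is mostly sedimentable, I will handle it as a suspension, skipping further clarification and mixing while dispensing. I will also compare first and last aliquots and check recovery after freezing.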